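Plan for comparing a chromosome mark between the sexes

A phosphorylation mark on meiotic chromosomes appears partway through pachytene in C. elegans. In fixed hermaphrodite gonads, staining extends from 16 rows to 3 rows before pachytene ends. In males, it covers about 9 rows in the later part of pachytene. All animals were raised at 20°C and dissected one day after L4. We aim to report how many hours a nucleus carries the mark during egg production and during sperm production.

A stained zone forms as moving nuclei gain a mark and later lose it, so its length reflects both the mark's duration and their speed. That speed varies along the gonad. In hermaphrodites it is about 1.2 rows per hour after the transition zone, 0.79 from 20 rows before pachytene ends, and 0.57 from 12 rows before. Reading rows as hours would understate our hermaphrodite duration by more than a third. None of these speeds can be assumed for males.

First, we will record each gonad's staining boundaries by counting back from the end of pachytene. In hermaphrodites, this is where rows narrow to two nuclei. In males, we will define it consistently from chromosome morphology.

Second, we will measure movement inside the stained zone of each sex, using age-matched animals expressing Dendra2-tagged histone H2B. We will photoconvert about three rows with 405 nm light, return the worms to plates at 20°C, and image about 10 hours later, shortening the interval if bands leave the region. Local speed equals the displacement of the band's center divided by elapsed time. Each region and sex requires at least five gonads, with biological replicates. The red signal can be relied on for 10 to 12 hours, so longer paths will be measured in segments.

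Third, we will split each zone by region and calculate duration = Σ(rows ÷ local speed). The provisional hermaphrodite value is 4 ÷ 0.79 + 9 ÷ 0.57, or about 21 hours for 13 rows. Our measurements will replace these reference speeds, which are thinly sampled and extrapolated for the final few rows.

Finally, we will compare the sexes in hours, carrying forward uncertainty in both zone length and speed. Until males are calibrated, their result will stay in rows, and we will make no claim about which sex holds the mark longer.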